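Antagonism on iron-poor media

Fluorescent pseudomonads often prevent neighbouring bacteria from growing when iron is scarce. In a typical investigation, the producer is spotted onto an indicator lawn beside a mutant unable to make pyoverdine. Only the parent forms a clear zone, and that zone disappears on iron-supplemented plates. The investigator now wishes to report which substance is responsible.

Assay the purified siderophore before assigning the effect to it. Mutation and iron supplementation establish only pathway dependence, because a separate antimicrobial may vanish whenever pyoverdine synthesis stops.

Keep the indicator and agar unchanged, cover the concentrations the producer reaches, and run solvent and iron-saturated controls. In addition, measure production and antagonism in several low-iron media to see whether they come apart. Ample pyoverdine without antagonism suggests that it is insufficient.

Siderophores often are responsible, but the claim requires activity that purifies with the compound and reproduces the zone at realistic doses.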